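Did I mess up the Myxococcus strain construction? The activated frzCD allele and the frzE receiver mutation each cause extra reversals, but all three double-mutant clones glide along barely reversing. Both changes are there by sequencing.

Probably not. Rare reversals are what I'd expect from this combination, and your three sequenced clones agree. The FrzE receiver domain normally restrains signaling, so you have removed the brake while activating the receptor. Together they probably drive the reversal system beyond the range in which it can cycle, making too much signal look like too little, though the mechanism is unclear.

Film the double mutant, both singles, wild type and a frzE null at 0, 0.03, 0.06, 0.1, 0.15 and 0.3% isoamyl alcohol, and consider these possibilities:

- If excess signal stalls reversals, the receiver single mutant should reverse more than wild type at low doses, then nearly stop as wild type plateaus. Expect little response from activated frzCD, which is typically blind to the alcohol. The stronger test is to delete frzZ, which amplifies Frz output, in the double mutant. Some reversals should return if signal is excessive, but not if it is lacking. You can also express activated frzCD from a vanillate-inducible promoter in the receiver mutant. Reversals should rise and then fall with induction.

- If the combination kills signaling, the double should resemble the null throughout, even after deleting frzZ. Blot for FrzCD and FrzE, since sequencing won't reveal lost protein. FrzZ phosphorylation on a Phos-tag gel is the most direct discriminator, as it should be high with overactivation and low with pathway failure.

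- If the clones share one parent, they could share a suppressor. Sequence the whole frz region, then restore either allele to wild type, which should bring back hyperreversal when scored without alcohol.

I'd only rebuild if that restoration fails, and then I'd introduce the mutations in the opposite order.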